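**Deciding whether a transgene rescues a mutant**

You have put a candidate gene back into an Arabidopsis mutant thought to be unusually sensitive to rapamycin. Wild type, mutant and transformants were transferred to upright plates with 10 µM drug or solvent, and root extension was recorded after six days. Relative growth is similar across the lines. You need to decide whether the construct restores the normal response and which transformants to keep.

**Possible cause:** Rescue can be judged only when the assay separates mutant from wild type. Rapamycin may inhibit roots on solid medium for just a day or two, perhaps because it precipitates. The remaining days pull every total towards its control, so a failed construct can look successful.

**Remedy:** Keep all transformants and repeat on fresh plates stored in darkness.

1. Mark root tips at transfer and at each 24-hour interval, then scan and trace the segments on day six.
2. Divide each line's mean daily segment on drug by its own solvent mean for the matching day.
3. Plot the ratios. If they head back to 1, select a single early window for all lines, usually about two days.
4. Within it, test line-by-treatment interactions on log growth, allowing for plate. Confirm that the mutant differs from wild type, then keep transformants that differ from the mutant and approach wild type.

**Caution:** Support for fading is limited to wild type on one medium, and FKBP12 overexpressors can stay inhibited. Let your own curves set the window.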